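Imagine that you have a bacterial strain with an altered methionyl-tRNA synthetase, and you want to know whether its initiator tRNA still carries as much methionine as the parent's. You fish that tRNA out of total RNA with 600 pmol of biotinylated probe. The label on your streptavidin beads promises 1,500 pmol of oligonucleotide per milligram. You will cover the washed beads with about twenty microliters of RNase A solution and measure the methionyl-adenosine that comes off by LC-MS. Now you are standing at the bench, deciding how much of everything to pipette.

Your instinct says to be generous with the beads. But the instrument sees only what you both capture and release. Once every probe molecule has somewhere to bind, further beads have little left to catch, and they all end up in that tiny drop with your enzyme. Double the pellet and you may keep only a third to a half of your signal. We suspect that digestion suffers, although the beads may also retain product.

So do the arithmetic. Multiply the probe amount by 1.25 and divide by the rated capacity. Here, 750 over 1,500 gives half a milligram. If you want a taller peak, put in more RNA, because that is where your analyte comes from.

I should tell you that this rule has a narrow experimental base. Check it by dividing one RNA sample among a quarter, a half and a whole milligram, in triplicate, and pick the smallest amount that performs about as well as the best. Then give both strains identical beads and RNA. Otherwise, you could blame the synthetase for a difference in recovery.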